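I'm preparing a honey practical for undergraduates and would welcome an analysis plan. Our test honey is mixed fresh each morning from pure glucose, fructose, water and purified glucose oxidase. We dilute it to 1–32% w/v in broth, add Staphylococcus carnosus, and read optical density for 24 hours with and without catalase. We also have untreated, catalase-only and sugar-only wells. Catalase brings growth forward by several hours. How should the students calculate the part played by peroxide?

Have them credit the catalase rescue to peroxide. That reading becomes unsafe with honeys such as manuka, because catalase can also shorten the delay caused by their methylglyoxal. Those samples need matched methylglyoxal controls with and without the enzyme. Your fresh mixture contains only sugars, water and a peroxide-generating enzyme, so it has no meaningful methylglyoxal inhibition to relieve.

First, confirm that your catalase dose clears a peroxide spike in the diluted mixture. Then have students blank-correct the curves and interpolate the time at which each reaches 10% of the untreated maximum. They should use these times because a delayed culture can still finish at normal density.

Each delay, D, is the crossing time minus that of plain broth given the same catalase treatment. At each concentration, calculate P = D(mixture) − D(mixture + catalase), and report P/D(mixture) as the peroxide share. Wells that never cross are recorded as over 24 hours and left out of the subtraction. Compare any remaining delay with the sugar-only wells to see how much the sugar explains.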